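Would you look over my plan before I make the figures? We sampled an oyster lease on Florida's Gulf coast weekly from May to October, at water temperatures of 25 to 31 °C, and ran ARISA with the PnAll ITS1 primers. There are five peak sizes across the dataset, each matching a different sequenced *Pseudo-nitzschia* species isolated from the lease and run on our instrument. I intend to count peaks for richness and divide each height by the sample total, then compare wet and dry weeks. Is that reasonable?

Yes, your calculation suits these samples. Using every PnAll peak causes trouble in polar and subpolar water, where the primers also pick up *Fragilariopsis oceanica* at 190 bp and where unidentified products may come from other cold-water diatoms. Those signals can raise the apparent species count and swell the denominator. Water at 25 to 31 °C is not habitat for *F. oceanica*, and all five of your sizes are accounted for by sequenced local *Pseudo-nitzschia*. You have nothing to remove.

I would proceed as follows.

1. Align the sample peaks with the runs of your isolates, keeping bins 1 bp wide. Because they were measured on the same instrument, those runs already account for its sizing offset.
2. Name the peaks from your own isolates. A local, verified list is the right reference for your coast.
3. Apply one detection cutoff to all dates and state it in your methods. If you compare your values with someone else's, match their cutoff and their choice of height or area.
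4. Take the number of peaks in each sample as its detected richness. This works directly because each of your sizes corresponds to a separate species.
5. Calculate relative abundance as a peak's height divided by the total peak height for that sample. A valid sample with no peaks has a richness of zero, and its relative abundances are undefined.
6. Plot both measures through the season alongside rainfall, then compare wet and dry weeks. Allow for the fact that consecutive weeks are not fully independent.

When you write this up, describe the percentages as shares of amplified ITS1, since copy number and amplification can differ among species. They also say nothing about total cell concentration, so a rising share need not mean a growing population. With that wording, you can go ahead with the figures you planned.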